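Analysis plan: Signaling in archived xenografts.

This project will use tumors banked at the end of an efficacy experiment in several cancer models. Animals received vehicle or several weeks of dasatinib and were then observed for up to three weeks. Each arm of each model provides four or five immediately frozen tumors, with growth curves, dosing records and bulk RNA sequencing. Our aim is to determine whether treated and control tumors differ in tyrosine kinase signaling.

Hypothesis: We expect reduced phosphorylation of Src family kinases, their substrates and other dasatinib targets. Suppression can last one to three weeks after prolonged dosing, so excluding late harvests on half-life grounds would discard informative tissue. Regrowing tumors will be included, and profiling will proceed even if RNA sequencing shows no shared response.

Measurement: Isobarically labeled peptides will undergo phosphotyrosine immunoprecipitation and metal affinity enrichment. Supernatant channel medians will set the loading correction, preserving any global decline.

Statistics: We will calculate each site's log2(treated intensity / mean vehicle intensity) within its model, test across models with Benjamini–Hochberg correction, and require consistent direction. Decreased phosphoproteins will enter kinase enrichment.

Specificity: We will look for accompanying decreases in DDR1 and ephrin receptors, compare with an unrelated drug where samples exist, and assess tumor size, protein abundance and immune content.

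Limits: Because prior support covers only one regimen, we will report effect sizes alongside days since dosing. We will not infer growth dependence or drug retention from suppression.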